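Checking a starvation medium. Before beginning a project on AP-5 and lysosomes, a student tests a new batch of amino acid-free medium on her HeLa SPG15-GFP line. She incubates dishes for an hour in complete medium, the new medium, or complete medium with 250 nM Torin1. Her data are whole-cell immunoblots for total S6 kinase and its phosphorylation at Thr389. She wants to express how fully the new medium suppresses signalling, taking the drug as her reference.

Starvation and Torin1 both silence mTORC1, but they leave it in different places. Starvation releases the kinase into the cytosol, whereas the inhibitor retains it on lysosomes. This matters when one measures Rag-dependent recruitment, because AP-5/SPG11/SPG15 accumulates after starvation and is lost after the drug, perhaps crowded out by the retained kinase.

The student's measurement, however, is substrate phosphorylation in whole cells. Competition for lysosomal binding sites does not enter into her comparison, and Torin1 is a suitable reference for full inhibition.

She should proceed in the customary way. Using unsaturated exposures, she subtracts local background and divides each phosphorylated band by its total S6 kinase band. If these ratios are F for fed cells, N for the new medium and T for Torin1, percentage suppression is 100 × (F − N)/(F − T). She confirms that F lies well above T, calculates the value within each independent experiment, and reports the mean and spread. A result near 100% shows that the medium suppresses this output about as completely as the drug does.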